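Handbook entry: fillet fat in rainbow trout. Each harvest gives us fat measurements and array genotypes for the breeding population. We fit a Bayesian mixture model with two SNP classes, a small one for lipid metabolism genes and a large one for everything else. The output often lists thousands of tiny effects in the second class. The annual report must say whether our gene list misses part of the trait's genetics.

Such counts arise from missed loci, from linked outside SNPs standing in for listed ones, or both. This leakage can contribute hundreds or thousands of effects, so counts alone cannot decide.

1. Simulate phenotypes on our genotypes, matching heritability, sample size and classes, because leakage varies between datasets.
2. Put every causal variant inside the list first, so all outside effects are false.
3. Move increasing fractions outside, refitting replicates throughout, to see what missed signal looks like.
4. Report every scenario matching our counts. An all-inside match leaves both missed signal and completeness unproven.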